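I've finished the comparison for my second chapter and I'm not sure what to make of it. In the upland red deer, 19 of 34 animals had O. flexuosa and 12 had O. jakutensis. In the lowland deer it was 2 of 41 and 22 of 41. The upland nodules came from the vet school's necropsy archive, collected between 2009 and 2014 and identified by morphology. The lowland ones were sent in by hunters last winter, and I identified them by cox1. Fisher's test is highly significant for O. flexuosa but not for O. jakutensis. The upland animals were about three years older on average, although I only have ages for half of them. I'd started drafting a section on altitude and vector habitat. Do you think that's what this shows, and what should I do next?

I wouldn't attribute this to altitude yet, because region is completely confounded with collection method, period and identification method. My first suspect is collection. At skinning, O. jakutensis nodules come away with the hide, while O. flexuosa tends to stay in the fascia of the back muscles. A necropsy can cover both, whereas hunters sampling mainly hides would produce your pattern. Older upland animals could widen the gap, as could misidentification.

Ask the hunters exactly where they cut, hide or carcass, and compare that with the necropsy protocol. If they searched only hides, O. flexuosa could still be common in the lowlands. Then identify some lowland worms blind by morphology, sequence some archive worms (short amplicons if formalin-fixed), and compare animals of similar known age.

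The real test is to sample both regions in one season, searching hide and carcass identically. If that isn't feasible, report a difference between two collections, with altitude as one untested explanation.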